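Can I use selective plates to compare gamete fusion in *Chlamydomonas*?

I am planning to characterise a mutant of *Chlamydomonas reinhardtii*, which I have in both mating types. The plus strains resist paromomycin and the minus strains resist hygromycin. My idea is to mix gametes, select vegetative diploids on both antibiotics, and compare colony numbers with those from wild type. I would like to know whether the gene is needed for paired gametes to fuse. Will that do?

Add a direct fusion score before you interpret a low count. To give you a colony, gametes must find each other, fuse, and produce a cell that divides under selection. The plate combines all three.

The known warning comes from a fungus. In *Cryptococcus deneoformans* JEC21 × JEC20, deleting the nuclear fusion gene KAR5 from both parents leaves about a third of the colonies, while joined cells fuse at about the normal frequency. Whether that reflects scarcer pairs or later losses is unresolved. It does not establish that your alga behaves likewise, but it is worth checking.

Put a fluorescent label that can pass between fused cells in one parent. Mate mutant and wild type in parallel, and choose the sampling time from when wild type fuses, since the fungal 24 hours need not suit algae. Examine about 100 pairs per cross, including those already merged, and calculate the fraction in which the label has spread to the partner.

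If that fraction drops, report impaired fusion of paired gametes. If only the colonies drop, report reduced diploid yield.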